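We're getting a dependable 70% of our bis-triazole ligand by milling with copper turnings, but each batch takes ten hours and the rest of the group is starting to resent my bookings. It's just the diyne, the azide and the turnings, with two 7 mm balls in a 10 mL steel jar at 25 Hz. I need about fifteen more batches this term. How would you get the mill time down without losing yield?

I'd add 5 mol% CuI per alkyne and a little acetonitrile or ethanol, about 0.2 µL per mg of reactants. Much of your ten hours probably goes on wearing active copper off the turnings, so supplying it directly could bring you down to an hour or two. Try one batch, checking EDTA-quenched samples at 30, 60 and 120 minutes, and follow the mono-triazole as well as the diyne.

Your ligand may hold on to the extra copper, so wash with EDTA in dilute ammonia until the washes are colourless, and compare isolated yields. If it stalls or gives a stubborn iodide complex, use copper acetate at the same loading with three times as much sodium ascorbate.

Also try your turnings with just the liquid and one equivalent of sodium ascorbate per alkyne. Ascorbate can speed things up even with metallic copper, possibly by releasing Cu(I) from surface oxides and keeping it reduced. It may still take several hours, so check the gain against an ascorbate-free jar at three hours.

Your balls are also light. One 10 mm ball weighs about three times as much as a 7 mm one, and would be my next change, provided your azide isn't small or nitrogen rich.

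If you need to stay with copper metal alone, mill for an hour or two with the liquid, then leave the mixture in a vial for a day or two, as these reactions often carry on unaided.

Whichever works, run a second jar in the opposite position. That turns fifteen bookings into eight without the risk of overfilling one jar.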